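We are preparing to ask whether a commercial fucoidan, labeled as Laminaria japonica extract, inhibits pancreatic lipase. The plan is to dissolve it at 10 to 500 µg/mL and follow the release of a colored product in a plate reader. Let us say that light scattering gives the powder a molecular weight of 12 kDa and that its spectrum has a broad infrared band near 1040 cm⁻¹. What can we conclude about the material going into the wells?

Start from what generates each signal. Light scattering reports on mass without naming any sugar. The band comes from carbon–oxygen bonds, which mannitol also has. Indeed, one product sold as fucoidan gives similar readings with mannitol as its only detectable sugar and almost no sulfur. We therefore need signals from fucoidan's defining parts.

Sulfate absorbs at 1210–1260 cm⁻¹, so a dry powder without that ATR-FTIR band is set aside.

Fucose must be freed before it can be counted. We hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for 2 hours, then dry, redissolve and separate by HPAEC-PAD, with mannitol among our standards.

Combustion gives the degree of sulfation. In 100 g of powder there are %S/32 moles of sulfate, if all sulfur is bound sulfate, and %C/72 moles of six-carbon residues. Dividing gives 2.25 × (%S/%C). Thus 36% carbon with 1.6% sulfur would mean only 0.1 sulfate per sugar.

A fucose-rich product of this species should approach one, with fucose near 40% of detected sugars. We will dose this lot as fucoidan only if fucose is major and sulfate substantial, and otherwise replace it.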